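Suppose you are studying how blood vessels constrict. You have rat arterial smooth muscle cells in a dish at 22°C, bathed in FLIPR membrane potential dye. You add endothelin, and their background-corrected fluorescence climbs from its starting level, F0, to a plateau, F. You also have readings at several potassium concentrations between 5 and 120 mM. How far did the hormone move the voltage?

Regress ln(F/F0) on ln(K/5), keeping an intercept and only points above 10 mM. Divide 25.4 mV by that slope, then multiply by endothelin's ln(F/F0). This Nernst calibration can get within about 10% of clamp, but potassium must rule the potential, and even HEK cells can fail there. So examine your slope, the magnitude of the dye's apparent charge. Our provisional benchmark is 0.7. One or above warns of underestimates, the danger with off-the-shelf Goldman-Hodgkin-Katz permeabilities. Far below 0.6, your cells may be underresponding to potassium, exaggerating answers twofold or more. Check with an electrode first.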